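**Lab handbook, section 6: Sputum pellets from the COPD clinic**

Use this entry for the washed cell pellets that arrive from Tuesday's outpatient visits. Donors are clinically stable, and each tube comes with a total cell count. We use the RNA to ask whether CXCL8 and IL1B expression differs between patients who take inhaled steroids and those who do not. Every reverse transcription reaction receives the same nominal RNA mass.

1. Portion out about one million cells, because larger loads need separate validation.
2. Add 350–600 µL of Buffer RLT Plus, remembering that beads trap some liquid.
3. **Add mixed 0.5 and 1.0 mm ceramic beads and vortex for a full 5 minutes.** This is the critical step. Sputum bacteria probably withstand buffer and shredder columns, so their DNA escapes removal and inflates the RNA reading.
4. Spin for 1 minute at 12,000 × g to settle beads and debris.
5. Transfer the supernatant to the RNeasy Plus gDNA eliminator, which can now catch the released bacterial DNA. Do not substitute another kit, since beads alone are insufficient.
6. Purify the flow-through and omit DNase. One digestion is inadequate for contaminated preparations, and repeated digestions damage RNA.
7. Test RNA that has not been reverse transcribed by universal bacterial PCR, aiming for no band. Human-gene controls miss this DNA. Check the polymerase without template first, as some contain bacterial DNA.

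This procedure has had little testing, so new users should compare split pellets with and without beads.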